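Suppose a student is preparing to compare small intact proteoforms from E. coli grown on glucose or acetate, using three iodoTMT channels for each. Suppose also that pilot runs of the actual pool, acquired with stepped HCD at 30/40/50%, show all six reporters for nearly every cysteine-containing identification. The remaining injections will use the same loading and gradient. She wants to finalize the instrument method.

These data arise when cysteine-bound tags release reporter ions during fragmentation, with one reporter for each sample.

**1. When does one stepped scan fall short?**

In small bacterial proteoforms mixed with up to an eightfold channel spread, it typically yields complete reporters for only about a quarter of cysteine-containing identifications, most likely because sequencing energies liberate reporters poorly. Pairing 25% CID for identification with 80% HCD for reporters then roughly doubles the number quantified.

**2. Would that pairing help this student?**

No. Her supposed pilot uses the real pool and already gives nearly every tagged identification a full set. An extra scan has almost nothing to recover, and it could cost her around 30% of her identifications. It cannot rescue cysteine-free proteoforms either, since they carry no label.

**3. What should she run and report?**

She should report ratios for the cysteine-containing proteoforms with six reporters and list the others as identified only. With loading and gradient unchanged, the pilot represents her remaining injections, so she should keep stepped HCD at 30/40/50%.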